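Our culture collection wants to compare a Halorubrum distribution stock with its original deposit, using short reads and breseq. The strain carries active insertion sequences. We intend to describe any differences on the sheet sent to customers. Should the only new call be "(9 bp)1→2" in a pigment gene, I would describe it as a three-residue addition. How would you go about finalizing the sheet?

Amplify across that site in both stocks, compare the band sizes, and Sanger-sequence the products before describing the protein. In Halobacterium, breseq duplications of about 8–11 bp can represent whole insertion sequences of a kilobase or more, with only the duplicated target displayed. Whether Halorubrum data behave this way is unsettled, but active elements make insertion the sensible default, and the PCR is cheap. List the change as a probable insertion for now. Replace that wording with the element's name if one is found, or with your three-residue description if sequencing shows just nine added bases.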